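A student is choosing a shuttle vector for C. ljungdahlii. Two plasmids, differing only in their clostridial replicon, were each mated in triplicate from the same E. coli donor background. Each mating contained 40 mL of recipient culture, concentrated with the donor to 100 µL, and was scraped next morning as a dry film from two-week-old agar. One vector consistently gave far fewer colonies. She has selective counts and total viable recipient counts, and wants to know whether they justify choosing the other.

A colony appears only when a recipient contacts a donor, receives the plasmid, establishes it and grows under selection. The expected number of transconjugants is therefore approximately T = N × c × e, where N is the number of recipients, c is the probability of contact and transfer, and e is the probability of establishment and outgrowth.

The student wants to compare e, so she must consider c. That term falls when a mating stays wet, as happens with fresh agar, large volumes or bagged plates. Uneven moisture can then resemble a vector difference. Her mixtures all ended as dry films on aged agar, so that cause is absent and the ordinary frequency comparison applies.

1. For each mating, calculate T by multiplying the selective colony count by the dilution factor and by the recovered volume divided by the volume plated.
2. Calculate N in the same way from medium that supports all recipients but excludes E. coli.
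3. Divide to obtain f = T/N, which estimates c × e and corrects for unequal recipient numbers.
4. Average log10(f) across the three matings for each vector. Subtract one mean from the other, and raise ten to that difference. Because c should be similar for both, it cancels, leaving an estimate of the ratio of their e values.
5. Calculate a t interval for the log difference and transform its limits back, treating each mating as one replicate. If a mating gave no colonies, report its detection limit and use a count model instead of taking the logarithm of zero.
6. Recover plasmid from several transconjugants into E. coli, and confirm its structure by digestion.

If the interval excludes one and the digests are correct, she should choose the higher-yielding vector. Replicons can change yields in this species by around a hundredfold, so a large gap is plausible. Her mating procedure needs no change.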